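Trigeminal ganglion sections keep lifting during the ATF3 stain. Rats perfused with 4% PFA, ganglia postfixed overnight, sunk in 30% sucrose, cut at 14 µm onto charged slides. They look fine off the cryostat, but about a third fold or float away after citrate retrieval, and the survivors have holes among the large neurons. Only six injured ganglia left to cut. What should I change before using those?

The citrate retrieval is the likeliest culprit, especially if it boils, with incomplete drying making it worse. First try leaving it out, since ATF3 often stains well in fixed frozen ganglia without retrieval. Block for an hour in 5% normal serum with 0.3% Triton, then incubate in primary overnight at 4°C. If the signal is too weak, use citrate at pH 6 in a water bath at 70 to 80°C for 20 to 30 minutes, and let the slides cool in the buffer.

Next, improve adhesion. Use a fresh box of charged slides and dry the sections for an hour or two at room temperature, then 30 to 60 minutes at 37°C. Let frozen slides warm up in their closed box and dry them again before staining. Ten minutes in 4% PFA on the slide helps anchor the tissue. Wash without shaking, and never pipette directly onto sections. If they still lift, switch to Superfrost Plus Gold or chrome alum gelatin slides.

The holes are probably large neurons dropping out during heating, but could be ice damage. Examine one section under the microscope straight after cutting and again after retrieval. Holes that appear afterwards should respond to the changes above. If they are already there, make sure the ganglia have fully sunk, blot off excess sucrose, equilibrate in OCT for 30 minutes and freeze quickly in isopentane on dry ice. Ice damage in existing blocks can't be undone, but a fresh blade at about minus 20°C will reduce tearing.

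Before cutting the six, compare no retrieval, gentle retrieval and your current method on spare tissue. Uninjured ganglia will do for adhesion, but have little ATF3, so judge staining on leftover injured sections or axotomised DRG. Then cut just one injured ganglion, collecting serial sections across eight to ten slides so that a failed run costs only a fraction of it. Commit the other five once you have intact neurons with clear nuclear staining.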